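When you cleave or degrade an engineered protein in an assembled structure, you might expect one wild-type allele to protect that structure, because null/+ animals are normal. For the cohesin subunit Rad21 in Drosophila oocytes, protection is only partial. Destroying engineered Rad21 makes the synaptonemal complex disassemble roughly two to four egg-chamber stages early when there is no other Rad21. With a wild-type allele present, about half of that shift remains, with either TEV cleavage or deGradFP degradation. Yet timing is normal in null/+ females and in wild-type females expressing TEV protease.

This holds for synaptonemal complex maintenance on chromosome arms, with engineered Rad21 expressed from a tubulin promoter. Whether it extends to endogenous tags or other complexes isn't established, so don't assume heterozygotes are safe controls there. Results also differ between labs, so check the effect in your own system.

One guess at the cause is that each attachment of the complex needs several intact cohesin rings, so losing one breaks it. Alternatively, the transgene may supply most of the bound Rad21, so destroying it leaves far less than a null/+ animal has. In that case, the effect could shrink or vanish with endogenous tagging. The following procedure applies either way.

1. Use uninduced animals of the same target genotype as your negative control, and score induced engineered/+ animals as a partial-loss group. With Rad21, using induced heterozygotes as the baseline hides about half of the effect, though not its direction.
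2. To separate destruction from toxicity and gene dosage, start with two more controls: null/+ animals, and effector-only animals that express the protease or degrader without its target. If both match the uninduced baseline, neither halved dosage nor the effector alone explains your phenotype.
3. To check for harmful cleavage fragments, start by repeating the experiment with a second cleavage position and with degradation. Look for a shift in the same direction each time, even if its size varies. That recurrence argues against fragment toxicity.
4. Score all groups side by side, including induced homozygotes, blind to genotype.

If the effector-only group shifts, suspect toxicity and resolve that first. If induced homozygotes shift but neither induced heterozygotes nor effector-only animals do in an adequate sample, the usual heterozygous sibling control is still right for that readout. If induced heterozygotes shift while effector-only animals stay normal, treat the heterozygotes as partial loss and measure your effects against uninduced animals.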